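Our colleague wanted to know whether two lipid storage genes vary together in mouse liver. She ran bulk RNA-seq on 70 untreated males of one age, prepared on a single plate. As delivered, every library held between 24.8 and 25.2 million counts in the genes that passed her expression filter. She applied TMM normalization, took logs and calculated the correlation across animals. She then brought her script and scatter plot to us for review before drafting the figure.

Most people would scale the counts and correlate them, just as she did, and here that is the right analysis.

It becomes unsafe when library sizes differ appreciably. Many genes' counts are not proportional to library size, so one factor per sample can leave or introduce a trend in each gene. Matching trends raise a pair's correlation and opposing trends lower it, even on one plate with a clean PCA. In that situation, we would correlate every normalized gene with log library size and correct gene by gene if dependence appeared.

Her libraries, however, arrived within about 1% of 25 million counts. The leftover trend is roughly (b − 1) times the change in log library size, where b is the gene's slope before scaling. With almost no change in size, that product is negligible.

She should keep her TMM values and report the correlation with a confidence interval, after checking that no single animal drives it. Differences in liver cell composition remain a separate question for interpretation. The figure can go ahead.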